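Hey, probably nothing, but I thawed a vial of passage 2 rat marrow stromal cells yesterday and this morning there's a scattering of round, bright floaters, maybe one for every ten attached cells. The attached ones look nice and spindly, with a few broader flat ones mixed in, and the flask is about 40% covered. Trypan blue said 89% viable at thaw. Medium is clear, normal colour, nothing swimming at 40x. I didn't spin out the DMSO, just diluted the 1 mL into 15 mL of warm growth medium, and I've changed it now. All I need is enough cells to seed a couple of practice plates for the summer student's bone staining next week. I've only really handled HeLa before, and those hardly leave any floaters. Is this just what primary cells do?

Yes, that's normal, and your flask sounds healthy. One floater per ten attached cells is about what you'd expect from 89% viability, and primary cells usually lose a few more after thawing than HeLa do. Some bright round ones may simply be dividing. Spindly cells with a few flat ones are typical of rat marrow, and your dilution left only about 0.6% DMSO from a standard 10% freezing mix, which is fine overnight.

Feed every two to three days and split at 70 to 80% coverage, probably in another two to four days. A 1:3 split is plenty, as they dislike being very sparse. Give them two to five minutes in trypsin, and don't chase the last stubborn flat cells.

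A T75 at that stage should give very roughly a million cells. Two 24-well plates at 20,000 to 30,000 cells per well need 1 to 1.5 million, so one split should cover you comfortably. Freeze any spare, since they slow down and flatten with passage.

The thing to plan around is that mineral takes two to three weeks in osteogenic medium. If the student needs something to stain next week, alkaline phosphatase works after about five to seven days of induction, and the second plate can run on for alizarin red. Keep a few uninduced wells on each for comparison.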